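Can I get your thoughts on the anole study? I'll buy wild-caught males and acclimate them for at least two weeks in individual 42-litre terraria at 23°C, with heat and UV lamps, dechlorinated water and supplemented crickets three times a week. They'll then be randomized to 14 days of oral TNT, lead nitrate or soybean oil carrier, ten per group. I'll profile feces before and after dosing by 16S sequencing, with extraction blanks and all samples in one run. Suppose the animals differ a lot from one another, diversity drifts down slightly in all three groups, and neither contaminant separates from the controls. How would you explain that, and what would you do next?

I'd read that as no detectable effect of either contaminant at these doses over 14 days. Wild-caught anoles bring different gut communities with them, so the spread is unsurprising. The shared drift probably reflects captivity, the cricket diet, handling or oil. Could continued settling into captivity undermine the comparison? I doubt it, since the drift is slight and randomized controls experience it too. Ten variable animals per group could still hide a modest effect, though. Next, I'd compare each animal's change from baseline across groups and report effect sizes with confidence intervals. If those leave room for an effect worth caring about, I'd use the observed variance to size a larger, longer study.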